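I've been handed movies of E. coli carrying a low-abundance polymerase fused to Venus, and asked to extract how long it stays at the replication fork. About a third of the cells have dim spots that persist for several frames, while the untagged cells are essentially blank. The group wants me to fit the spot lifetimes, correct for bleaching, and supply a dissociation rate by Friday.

Before fitting, I need to know these spots are binding events. Venus alone can give stationary, fork-like spots in roughly 30% of cells, which untagged cells would never reveal. I could be timing background. Labs disagree about this, so I'll check ours by expressing unfused Venus from the polymerase's promoter. I'll fit lifetimes only if the fusion reproducibly exceeds both that strain and non-replicating cells. Replisome subunits of known stoichiometry will set my detection limit. Without an excess, I'll report binding as undetected at that limit and give no rate.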